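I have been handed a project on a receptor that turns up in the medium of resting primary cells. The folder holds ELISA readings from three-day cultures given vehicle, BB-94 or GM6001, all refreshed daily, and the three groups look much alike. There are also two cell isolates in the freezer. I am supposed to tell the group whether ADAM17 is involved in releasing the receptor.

My first impulse is to say no, but would these plates look different if the answer were yes? They might not. Slow basal shedding can carry on under generous doses of either drug and still need ADAM17. I could check the stocks against phorbol-triggered release of another substrate, but that would not show that they block my cleavage. I don't know how widespread this problem is, since it rests on one receptor in one cell type, so I have to remove the enzyme and see.

The depletion must last, which means two separate lentiviral shRNAs and a non-targeting control, with blots before and after the 72-hour collection. I'll thaw both isolates, run at least three biological replicates, and work out 1 − (knockdown ÷ control) from soluble receptor per cell.

I also want TIMP-1, TIMP-2 and TIMP-3 overexpressed individually. Only TIMP-3 should work if this is ADAM17, and I'll check caspase-3 in case it is killing the cells.

If both hairpins cut release, my answer is yes. I'll dismiss a major role only if depletion is strong, release is unchanged, and the confidence interval excludes a meaningful decrease.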